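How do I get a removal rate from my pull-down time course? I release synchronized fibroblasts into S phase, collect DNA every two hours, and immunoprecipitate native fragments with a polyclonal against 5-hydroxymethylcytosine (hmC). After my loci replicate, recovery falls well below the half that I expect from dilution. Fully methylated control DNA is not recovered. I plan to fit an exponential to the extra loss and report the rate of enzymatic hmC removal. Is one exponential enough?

Before fitting anything, establish that the extra loss is real. Replication places each parental hmC opposite a new, unmodified C. Sites where hmC faced methylcytosine (mC) or hmC thus become hmC/C. An antibody can recognize both original pairings and nearly ignore the new one, so your signal could collapse without any hmC being removed. Adding more antibody need not help. Your control misses the problem because mC/mC can go unbound even when mC strongly aids recognition of hmC.

Take retained DNA from every time point, fully denature it, and repeat the immunoprecipitation with IgG controls. Divide background-corrected percent input by its pre-replication value. With no new hmC formation, dilution alone predicts 1/(1 + f), where f is the fraction of original locus copies that have replicated. Only a decline below that curve is a candidate for removal.

This preference is known from just one polyclonal on short probes. To see whether yours shares it, titrate it against matched hmC/mC, hmC/C and mC/mC duplexes on a native gel and compare the fractions shifted.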